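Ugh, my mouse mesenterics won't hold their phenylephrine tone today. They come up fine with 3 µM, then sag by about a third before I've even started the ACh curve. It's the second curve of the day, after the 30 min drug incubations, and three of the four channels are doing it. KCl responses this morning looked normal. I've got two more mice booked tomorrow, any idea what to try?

My best bet is that the vessels are releasing enough endothelial NO and hyperpolarizing factor to pull down a marginal contraction. Mouse mesenterics often do this with phenylephrine, and some desensitization after the first curve makes it worse. The most dependable fix is U46619, titrated from about 10 nM, usually to 30 to 100 nM, aiming for 70 to 80% of the KCl response. If you need to stay with phenylephrine to match earlier data, try 5 to 10 µM. Adding a threshold dose of U46619 underneath it also works, but use the same approach in every group.

First, look at which channel is holding. If it's your vehicle, or the only one with L-NAME, the incubations probably explain the pattern, either through the drugs themselves or because blocking NO steadies the tone. If the vehicle channel sags too, check the final solvent concentration and keep DMSO at or below 0.1%.

The other likely culprits are oxidized phenylephrine and Krebs that has drifted during the incubation. Make a fresh dilution, keep it on ice in the dark, and confirm that each chamber is bubbling gently at 37 °C and pH 7.4. If you still have today's vessels mounted, wash, rest them for 20 minutes and repeat the KCl. A weaker response than this morning points to the bath or tiring tissue. If it's normal, try fresh phenylephrine, then U46619 if that still sags.

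Tomorrow, allow at least 30 minutes and three or four washes after the first curve, and try the second precontraction on the first mouse before committing the other. Wait for a plateau that holds for a few minutes before adding ACh, and leave one segment without ACh as a time control if you can spare it. If second curves still won't hold, run one curve per segment, with treatments in parallel. I'd leave out today's sagging curves, since the fade will read as relaxation.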